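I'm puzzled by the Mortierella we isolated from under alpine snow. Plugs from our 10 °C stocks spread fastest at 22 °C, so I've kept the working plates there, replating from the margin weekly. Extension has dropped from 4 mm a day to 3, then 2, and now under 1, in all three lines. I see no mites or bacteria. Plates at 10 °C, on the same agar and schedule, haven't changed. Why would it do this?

Most likely 22 °C is warmer than this isolate can tolerate indefinitely. A plug from cold stock starts healthy and spreads quickly, but heat damage can accumulate faster than it is repaired, and each margin transfer carries that stressed mycelium forward. The best temperature in a short test can therefore be above the limit for sustained growth. Three lines declining together while the 10 °C plates stay healthy fits that well.

I'd do the following:

1. Restart the working plates from the 10 °C stocks and keep them at about 15 °C, with backups at 10 °C until that proves sustainable.
2. Log the temperature beside the warm plates for a few days. A nominal 22 °C can hide peaks of 25 °C or more, especially on a bench.
3. Put plugs from each slowed line at 10, 15 and 22 °C, alongside plugs from cold stock. Recovery in the cold, which may take two or three transfers, points to reversible heat stress. Fresh plugs should start fast at 22 °C and then repeat the decline.
4. Find your long-term working temperature by running lines at 12, 15 and 18 °C for five or six weekly transfers. Choose the warmest at which extension and colony density hold steady.

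If the slowed lines don't recover, the damage may simply be permanent, but there are two other possibilities. Some Mortierella carry bacteria inside their hyphae, invisible on the plate, and warmth could have disturbed that association. Comparing cold and warm lines by 16S PCR would be a first check. Repeated subculture can also cause degeneration, though that usually appears as sectors or at different times in different lines. Either way, replace those lines from stock.

If you need the speed of 22 °C, use a fresh cold-grown plug for each run, and treat data from the declining plates cautiously. It's also worth freezing plugs in 10% glycerol at −80 °C now and checking that they revive.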